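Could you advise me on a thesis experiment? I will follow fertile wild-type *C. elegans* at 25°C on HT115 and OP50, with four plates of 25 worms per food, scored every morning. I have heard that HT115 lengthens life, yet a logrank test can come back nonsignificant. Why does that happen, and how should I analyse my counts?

It happens because of when the worms die. HT115 raises mean lifespan by around 15% in your conditions, but the curves part early and rejoin later. Logrank lets the later deaths dilute that difference, whereas the generalized Wilcoxon test emphasizes early deaths and detects it. A nonsignificant logrank result therefore doesn't mean the effect is small. Estimate its size as the difference in Kaplan-Meier means, with a confidence interval. Report both tests, since Wilcoxon is less sensitive to late effects, and enter Wilcoxon in your thesis plan as primary before picking any worms.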